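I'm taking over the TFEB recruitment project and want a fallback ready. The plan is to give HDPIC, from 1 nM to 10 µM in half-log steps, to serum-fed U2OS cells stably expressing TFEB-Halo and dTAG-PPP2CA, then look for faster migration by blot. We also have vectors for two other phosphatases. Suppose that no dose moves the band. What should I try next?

A hook effect is the stock explanation for a failed bifunctional compound, but such a wide, closely spaced series is unlikely to miss a working window.

What the series never varies is the means of attachment. A negative result from forced proximity tests the coupling and the enzyme together, and the coupling can be unproductive or even harm the substrate. If I blamed PPP2CA and moved on to the other phosphatases, I would discard a capable enzyme while carrying Halo and HDPIC into each new attempt.

For TFEB, that coupling is a known problem. Chloroalkane Halo-dTAG bridges make the fusion fade as the dose climbs, without shifting it. PhosTAC7 does so too, so borrowing that wouldn't help. Covalent labelling may make the protein unstable and the geometry may be wrong, but these are guesses. What is established is that PPP2CA dephosphorylates TFEB promptly when BDPIC links them non-covalently through bromoTAG and dTAG.

First, then, I'll measure the whole TFEB smear relative to a loading control, in matched active, H118Q and tag-only lines. Loss across all three would point to the compound. Next I'll keep the phosphatase, swap Halo for bromoTAG, and try 100 nM BDPIC, sampling at 15 minutes, 30 minutes and two hours. Lambda-treated lysate will mark the full shift of about 20 apparent kDa. I'll put the new pair through the same three-line dose series, and adopt it only if the shift requires both BDPIC and active PPP2CA.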